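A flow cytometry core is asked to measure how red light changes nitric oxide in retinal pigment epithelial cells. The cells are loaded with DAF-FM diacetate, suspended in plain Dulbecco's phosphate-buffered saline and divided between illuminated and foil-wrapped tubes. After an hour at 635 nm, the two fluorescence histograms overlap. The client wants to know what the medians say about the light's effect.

The dye accumulates signal, so median fluorescence is roughly F = k × R × t, for detection factor k, average production rate R and time t. Assuming equal k and t, percent change is 100 × (R_light − R_sham)/R_sham. Fuel can affect these rates unequally, so sharing a buffer does not cancel its influence. Expect a modest rise with pyruvate, nothing without substrate and a fall with succinate. The overlap therefore describes only unfed cells. Repeat with 8 mM sodium pyruvate alongside plain saline, giving each its own sham. Evidence covers one cell line, so let that comparison decide.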